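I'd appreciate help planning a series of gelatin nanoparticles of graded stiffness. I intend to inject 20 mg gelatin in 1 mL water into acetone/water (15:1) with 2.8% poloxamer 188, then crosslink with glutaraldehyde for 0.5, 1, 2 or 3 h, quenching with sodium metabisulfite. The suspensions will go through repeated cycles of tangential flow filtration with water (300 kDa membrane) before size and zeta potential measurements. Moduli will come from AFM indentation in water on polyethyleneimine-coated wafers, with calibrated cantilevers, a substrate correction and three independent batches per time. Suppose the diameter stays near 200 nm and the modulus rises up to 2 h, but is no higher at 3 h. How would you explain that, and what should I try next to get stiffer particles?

I picture a gelatin chain hitting the acetone, losing water and collapsing among its neighbours. Glutaraldehyde then reaches its lysines, with little diffusion delay across a 100 nm radius. There are few of them, roughly 6 to 7 µmol of amine in 20 mg. Each bridge uses some up and restricts the chain, so the remaining groups increasingly lack a reachable partner. After quenching, the particle swells in water as far as that network permits, and this is the state the AFM probes.

Could poloxamer remain and mask further stiffening? Its chains are only about 8 kDa, so repeated washing through a 300 kDa membrane should remove nearly all the free material. An adsorbed trace might shift the zeta potential, but it would be thin and similar in every sample. I can't see it selectively cancelling the gain between 2 and 3 h.

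I also wonder whether the wafer is capping the apparent modulus, but substrate effects inflate stiffness, and you already correct for them. The steady diameter likewise argues against substantial aggregation or breakdown.

My reading is that effective crosslinking is essentially complete by 2 h, most likely because accessible amines are exhausted, so longer incubation won't help. I would measure free amines with TNBS and try one higher glutaraldehyde dose at 2 h to distinguish this from reagent depletion. If the modulus stays flat, I would recruit gelatin's unused carboxyl groups with EDC/NHS and a short diamine, or start from aminated gelatin, then recheck size and zeta potential because both approaches change the charge.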